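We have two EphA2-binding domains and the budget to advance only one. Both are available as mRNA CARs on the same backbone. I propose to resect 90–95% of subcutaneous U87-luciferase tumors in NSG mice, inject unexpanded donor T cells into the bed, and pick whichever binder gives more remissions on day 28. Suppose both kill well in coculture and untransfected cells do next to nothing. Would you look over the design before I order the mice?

Day-28 remission is likely to give you a tie, however different the binders are. In this system, unexpanded T cells with no CAR clear most or all tumors within about a month, despite doing almost nothing in coculture. The responding mice also get graft-versus-host disease, which can kill them.

You may wonder why cells so inert in a dish clear a tumor. The cause is unknown. The very high local ratio of T cells to tumor cells is one possibility, and donor recognition of mismatched tumor HLA is another. Choosing a binder doesn't depend on the answer, because the following plan measures the background whatever produces it.

1. Make four preparations from one donor: each EphA2 CAR, an irrelevant CAR, and mock cells.

2. Activate and expand them all for about five days, and introduce the mRNA on the day before injection. You should still expect the controls to clear roughly half of tumors, so remission stays a blunt way to rank binders.

3. Measure the remnants after resection and randomize so that the groups start with matched burdens.

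4. Inject equal cell numbers locally on day 0, the day of surgery, and again on day 5.

5. Image several times between days 2 and 8. Compare each binder's log bioluminescence with the two controls, and then with the other binder's. On this regimen, controls begin to regress around day 8.

6. Follow every group to day 28 and beyond. The early window applies to cells expressing three tumor-targeting mRNA CARs and isn't established for your individual constructs, so don't drop a binder for a quiet first week. Later images will show slow responses and relapses.

Advance the domain that lowers burden further relative to mock cells, and use the late course to decide if the first week doesn't separate them.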